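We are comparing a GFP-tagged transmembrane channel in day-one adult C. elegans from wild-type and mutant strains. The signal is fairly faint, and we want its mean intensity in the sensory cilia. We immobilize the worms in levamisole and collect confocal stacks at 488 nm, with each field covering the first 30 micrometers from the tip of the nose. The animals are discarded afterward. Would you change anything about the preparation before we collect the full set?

Your live preparation is suitable. The main concern with faint GFP in adult worms arises when autofluorescent intestinal granules overlap the structure being measured. In that case, a brief treatment with 95°C water can clear the glow while generally preserving membrane-anchored reporters. Your field ends well in front of the intestine, which begins behind the pharynx, so there are no gut granules in it. Heating would add a risk of distortion without helping your measurement.

Mount age-matched animals in 3 mM levamisole and keep their time on the pad similar. Choose laser power, gain and section spacing that avoid saturation in the brighter strain, then hold them constant. Image both genotypes in each session, and look at a few untagged worms to establish the baseline at the nose.

Outline the cilia by the same rule in every stack, and subtract the mean of a neighboring tissue region from the ciliary mean. Treat each worm as one observation, repeat on independent days, and compare the corrected intensities between strains.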